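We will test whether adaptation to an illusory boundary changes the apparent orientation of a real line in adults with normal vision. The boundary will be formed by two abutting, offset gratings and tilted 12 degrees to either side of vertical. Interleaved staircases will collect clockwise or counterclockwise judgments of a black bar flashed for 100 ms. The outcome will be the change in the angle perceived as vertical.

**Conditions.** The primary test background will consist of continuous lines with the gratings' orientation, width, spacing and luminance, positioned midway between the adaptor's lines. The bar will be drawn over them. Uniform gray of equal mean luminance will be the comparison. Gray alone is insufficient because a background mismatch weakens the aftereffect and can conceal transfer. Block order will be counterbalanced.

**Estimation.** We will fit the point of subjective vertical (PSV) for each observer and background, with and without adaptation. The aftereffect will be adapted PSV minus unadapted PSV on that same background, which cancels additive biases from the lines. Signs will be aligned across adaptor directions before averaging.

**Comparisons.** We will estimate the aftereffect among lines and the paired difference between lines and gray, each with a 95% confidence interval. We expect greater transfer among lines, though much less than a bar adaptor would produce.

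**Decision rule.** Both backgrounds will be reported. A reliable aftereffect among lines will be taken as transfer, whether or not one appears on gray.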